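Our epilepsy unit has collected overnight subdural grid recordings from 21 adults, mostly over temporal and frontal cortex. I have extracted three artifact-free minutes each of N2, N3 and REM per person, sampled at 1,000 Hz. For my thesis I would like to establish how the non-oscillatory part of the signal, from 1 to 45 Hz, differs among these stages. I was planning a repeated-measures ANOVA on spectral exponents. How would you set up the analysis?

Your main outcome should be knee frequency, which marks where the spectrum turns from fairly flat to falling. Straight-line exponents will probably rank N3 above N2 above REM, but largely because the turn comes earlier in N3 and leaves more of the band sloping. With the turn modelled, expect nearly equal exponents. The steep REM slopes often seen at 30–45 Hz do not predict them either.

1. Base your power calculation on the knee being lower in N3. Convert Cliff's δ using d = √2·Φ⁻¹((δ+1)/2), which assumes normal distributions with equal variances. Think of d near 2 for the N3 contrasts, an uncertain 1 for REM versus N2, and almost zero for the exponent. These are regional figures, so allow for weaker effects across patients.
2. Estimate spectra by Welch's method with 15-second windows, and examine every stage for curvature on log-log axes.
3. Fit log10 P(f) = b − log10(k + f^χ), where b is the offset and χ the exponent. Also fit the fixed version, with k = 0. Give both up to eight peaks of width 1–12 Hz.
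4. Choose between them stage by stage using BIC = N·ln(MSE) + p·ln(N), for N frequency bins and mean squared error MSE. Count three parameters per peak, adding two for the fixed model or three for the knee model. Lower is better. Both can have excellent R², because spurious peaks disguise the bend.
5. Calculate k^(1/χ), flag knees outside your band, and run your repeated-measures comparison on each patient's median. Test χ against an equivalence margin chosen beforehand.
6. Check the assumed plateau in each stage by fitting a line between 1 Hz and the knee.

Present the knee with both exponents. If it moves while χ holds steady, avoid claiming altered excitation-inhibition balance. The evidence behind these expectations is exploratory, so let your own equivalence test decide how similar the exponents are.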